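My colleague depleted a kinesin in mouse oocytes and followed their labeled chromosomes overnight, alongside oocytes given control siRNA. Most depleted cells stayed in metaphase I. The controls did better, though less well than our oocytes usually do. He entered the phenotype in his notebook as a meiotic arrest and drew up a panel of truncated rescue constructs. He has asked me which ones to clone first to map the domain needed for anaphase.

The cloning should wait until he knows there is an arrest to rescue outside the microscope. Depletion may leave oocytes less tolerant of filming, which identically filmed controls cannot reveal, and his sluggish controls already hint at stress. He could end up mapping a domain for surviving illumination.

He should divide both siRNA groups between microscope and incubator, count polar bodies simultaneously, and confirm segregation on spreads. Whatever deficit remains in the incubator is the phenotype to rescue. If a meaningful deficit there is ruled out, the project needs a different question.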